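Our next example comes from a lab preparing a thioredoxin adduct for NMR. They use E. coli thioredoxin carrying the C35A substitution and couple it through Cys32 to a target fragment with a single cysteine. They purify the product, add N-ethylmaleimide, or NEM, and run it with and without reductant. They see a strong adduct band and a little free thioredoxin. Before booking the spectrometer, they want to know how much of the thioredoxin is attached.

Can we take this gel at face value? Ask what could break the bond after the blocking step. In some complexes with an intact two-cysteine active site, the resolving cysteine seems to be tucked away where NEM cannot reach it. Add SDS, the protein opens, and that thiol attacks its neighboring disulfide. You can lose most of your adduct that way, and you would need the subunit ratio and a resolving-cysteine mutant to recognize it.

Now look at the construct. Position 35 is the resolving position, and it is already alanine. The fragment has no spare cysteine either. There is simply no free thiol next to this bond.

So we carry on in the normal way. Ten minutes in 20 mM NEM at room temperature is followed by nonreducing SDS buffer and five minutes at 95°C. Load the same amount in each lane, divide the nonreduced thioredoxin monomer signal by the reduced one, and subtract from one. That estimates the attached fraction in the very material going into the NMR tube.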